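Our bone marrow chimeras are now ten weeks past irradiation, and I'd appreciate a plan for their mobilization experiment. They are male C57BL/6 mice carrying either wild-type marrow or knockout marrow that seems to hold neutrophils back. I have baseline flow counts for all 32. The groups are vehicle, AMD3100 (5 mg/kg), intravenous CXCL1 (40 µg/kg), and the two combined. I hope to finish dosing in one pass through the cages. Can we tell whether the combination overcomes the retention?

You can, but make two passes. Give AMD3100 on the first, and give each mouse CXCL1 20 minutes after its own first injection. Together, these doses can kill within a short time, including your wild-type controls. With the delay, they have caused no apparent harm. Use vehicle wherever a group omits an agent.

This caution has a narrow evidence base, and results elsewhere are mixed, so see how your own animals respond. Run a few through the delayed schedule using your planned routes and agreed humane endpoints. Keep them under constant observation after the second injection. If distress appears, stop and revisit dose, route and interval.

Take fresh baselines, then bleed one, two and three hours after the second injection. Report absolute counts and each count divided by its own baseline. Controls given both should rise about 10- to 14-fold, which is roughly additive and at most about twice the single-agent response. Retention-prone knockouts may respond weakly to single agents yet strongly to the pair. Judge rescue by absolute counts, since low baselines inflate ratios.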